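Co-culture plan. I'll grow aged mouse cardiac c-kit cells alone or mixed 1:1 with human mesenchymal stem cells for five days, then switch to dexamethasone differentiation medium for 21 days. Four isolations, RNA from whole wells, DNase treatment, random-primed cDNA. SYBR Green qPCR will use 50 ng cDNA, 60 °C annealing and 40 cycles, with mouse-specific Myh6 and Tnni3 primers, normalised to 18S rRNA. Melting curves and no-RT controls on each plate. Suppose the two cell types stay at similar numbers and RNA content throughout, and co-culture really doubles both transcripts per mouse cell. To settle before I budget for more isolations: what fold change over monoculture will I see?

Suppose the experiment ends with single melting peaks, clean no-RT wells and four isolations agreeing on the wrong answer. Those controls show that each reaction gives one product and that the product comes from RNA. They cannot show which species supplied it.

For the targets, the concern would be amplification of human transcripts. That is unlikely to matter with mouse-specific primers, particularly as mesenchymal stem cells should express little MYH6 or TNNI3. A human-only well would confirm it.

The reference is a much larger problem. Mouse and human 18S rRNA are almost identical, and standard primers amplify both, with effectively the same melting curve. In monoculture, all the 18S comes from mouse cells. In co-culture, with equal cell numbers and RNA content, only half does. Each 50 ng of co-culture cDNA therefore contains about 25 ng of mouse material, while giving the same 18S Ct as the monoculture. The reference will look reassuringly stable even though the mouse input has halved.

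Twice as much transcript per mouse cell, multiplied by half as much mouse material, gives the same target signal. The dilution is exactly large enough to erase the effect, and with no real effect, co-culture would appear to halve expression.

The observed fold change will be about 1 for both Myh6 and Tnni3, a ΔΔCt near zero, despite the true doubling. More isolations would only make that misleading result more precise. Before budgeting for them, normalise to two or three stable reference genes, such as Tbp, Hprt or Rplp0, using primers placed on mouse-specific sequence. Confirm that they give no product from human-only cDNA, and that a 1:1 mixture of monoculture and human RNA returns a normalised fold change of 1. The same co-culture cDNA should then show the expected twofold increase.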